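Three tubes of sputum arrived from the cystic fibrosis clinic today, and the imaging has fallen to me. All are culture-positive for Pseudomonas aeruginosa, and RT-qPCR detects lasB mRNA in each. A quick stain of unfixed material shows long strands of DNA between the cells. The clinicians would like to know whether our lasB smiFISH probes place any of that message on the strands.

Probing the sputum as it comes would probably miss it. RNA bound up with extracellular DNA is largely inaccessible, so I must loosen the strands enzymatically while leaving enough to see.

I'll split each specimen among 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I, in 100 mM Tris at pH 7.5 with 25 mM MgCl2 and added CaCl2. After half an hour at 37°C, I'll rinse, equilibrate, hybridise overnight and counterstain with TOTO-1. The gain could be around tenfold. Liquefying the specimen would defeat the purpose, though, and at about 0.4 mg/mL I should expect to lose both strands and signal.

My working dose will be the weakest that lights up strands still running unbroken, with the untreated portion showing their original shape. Scrambled, sense-strand and fluorescent FLAP-only controls need matching digestion to mean anything.

Experience with sputum is slim, so I'll inspect the series for each patient. Any comparison between patients must use the same conditions, and I'll describe the result as accessible RNA.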